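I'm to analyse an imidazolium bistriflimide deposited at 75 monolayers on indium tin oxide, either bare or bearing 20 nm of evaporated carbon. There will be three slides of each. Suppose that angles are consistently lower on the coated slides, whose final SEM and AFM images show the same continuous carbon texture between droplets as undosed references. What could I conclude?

Wetting a deposited layer always raises the possibility of moving it. I remember that rinsing printed gene-delivery islands can mix their contents, possibly by dislodging vector or cells. Ionic liquids can similarly displace this carbon by 100–200 monolayers, leaving droplets on oxide.

To mislead me, though, the coating must actually open. These images would be taken after the whole exposure, on the slides being measured, and would show it intact. That is the condition under which the ordinary reading holds. I would average angles by slide, compare the groups, and conclude that at 75 monolayers this liquid wets the carbon-coated surface better.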